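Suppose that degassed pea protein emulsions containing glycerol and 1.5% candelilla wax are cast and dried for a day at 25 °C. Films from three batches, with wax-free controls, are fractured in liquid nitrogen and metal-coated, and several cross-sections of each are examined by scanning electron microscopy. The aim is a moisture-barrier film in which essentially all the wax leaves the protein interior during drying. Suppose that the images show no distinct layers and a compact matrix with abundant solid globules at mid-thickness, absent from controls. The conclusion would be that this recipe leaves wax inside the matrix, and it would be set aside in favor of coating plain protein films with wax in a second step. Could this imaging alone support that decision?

The target is for essentially all the wax to leave the interior, so I only need to know whether a substantial amount stayed behind. That asks much less of the images than mapping all of it.

First, could the globules be something else? Bubbles would leave hollows, whereas these are solid and the emulsions were degassed. Undissolved protein, glycerol effects and artifacts of fracturing or coating should also appear in the wax-free controls. Wax could conceivably induce protein aggregates, and electron micrographs don't identify chemistry. But to rescue the recipe, nearly all the globules would have to be wax-free bodies that form only when wax is added, while the actual droplets left. Protein-coated wax is far more plausible, and it still counts as retained wax.

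Is there enough wax to explain abundant globules? If 1.5% refers to the emulsion and I assume 10 to 15% total solids, wax makes up roughly a tenth of the dry film. Even on a dry basis, 1.5% would give dozens of 2 µm particles in a section 100 µm square. The amount is sufficient either way.

Next I should compare escape with drying. Candelilla melts near 70 °C, so at 25 °C the particles are solid and cannot readily merge. Taking a 2 µm particle, a density difference of 50 kg/m³ and a viscosity ten times that of water, I get a rise of about a millimeter per day. A cast layer is probably a millimeter or more deep, and it thickens and sets before drying ends. Larger particles could reach the top, but I would expect fine ones to be trapped, consistent with the images.

Could preparation have moved surface wax inward? Fracture in liquid nitrogen is brittle, with no blade to smear it. Heating during coating or imaging might soften globules, but wouldn't embed them at mid-thickness. Several sections from each of three batches also dispose of a stray unrepresentative field.

Finally, I might be missing a thin surface skin of wax, and I haven't measured vapor permeability. Neither would change the verdict, because a film with a wax-rich interior misses the stated target regardless.

The imaging is enough. I would set this recipe aside and move to the two-step coating.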